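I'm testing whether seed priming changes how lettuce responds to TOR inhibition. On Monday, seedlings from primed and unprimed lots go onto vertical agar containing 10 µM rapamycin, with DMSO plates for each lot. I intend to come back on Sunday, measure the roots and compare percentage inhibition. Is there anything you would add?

Go in daily and mark every root tip, starting on Monday. Rapamycin could stop working by Wednesday, possibly through precipitation, leaving Sunday's total to understate its effect. That warning rests on limited Arabidopsis evidence, so let your marks show whether lettuce does the same.

Measure the growth between marks. Within each lot, divide each day's treated mean by the same day's DMSO mean. Values returning towards 1 signal recovery. In that case, compare both lots over the same initial days of inhibition. If the values stay evenly depressed, keep your original analysis.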